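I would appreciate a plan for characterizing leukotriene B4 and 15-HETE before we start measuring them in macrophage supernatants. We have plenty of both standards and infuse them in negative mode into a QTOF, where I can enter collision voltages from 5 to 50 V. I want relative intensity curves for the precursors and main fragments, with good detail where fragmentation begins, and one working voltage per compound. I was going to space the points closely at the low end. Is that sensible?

Yes, go ahead. Close spacing at the bottom is often wasteful on a Q Exactive HF, where mediator spectra tend to be unchanged below a normalized collision energy of about 18. You are setting voltages on a QTOF, so that observation does not carry over, and it gives you no reason to skip or discard low settings.

1. Establish a steady spray and hold the source conditions fixed. Acquire from 5 to 25 V in 1 V steps, then widen to 2 or 3 V steps up to 50 V. Collect about 15 to 20 scans at each.

2. Extract the precursor and fragments with a mass window suited to your instrument's accuracy. Express every ion as a fraction of the total intensity in that scan.

3. Fit the ions individually over the full measured range. One candidate is a shifted, scaled log-normal:

   I(V) = s / [(V+δ)σ√(2π)] × exp(−[ln(V+δ)−μ]² / (2σ²)).

   Here V is the collision voltage, s is a scale factor, δ is an offset, and μ and σ control location and breadth. Constrain σ and V+δ to be positive. Start bounded Levenberg-Marquardt least squares from a grid of guesses, and retain the solution with the smallest Akaike information criterion. You will have far more voltages than the minimum of five.

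4. Graph the residuals against voltage. A run of errors with the same sign, especially at either extreme, means that the model describes that region poorly and you should rely on the measured averages there.

5. Read onsets and precursor-fragment crossovers wherever they fall within your data, including at low voltage.

6. For each compound, choose the voltage that maximizes the product of the curves for your selected fragments. Confirm it by injecting the standard under your chromatographic conditions.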